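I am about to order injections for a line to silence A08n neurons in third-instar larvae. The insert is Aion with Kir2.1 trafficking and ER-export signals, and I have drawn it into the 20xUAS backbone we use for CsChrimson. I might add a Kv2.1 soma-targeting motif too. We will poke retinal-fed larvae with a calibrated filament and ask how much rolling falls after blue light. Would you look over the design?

Change the backbone to 5xUAS, for example pUAST-attB. In larval nociceptive interneurons, that is enough for this construct to silence, while 20xUAS can impair behavior before any light. You could still get a significant drop at 20xUAS and underestimate what A08n contributes. The evidence is narrow and the mechanism unproven, so validate your own line.

1. Insert at attP2, a workable site. Skip the Kv2.1 motif, since its benefit in mammalian neurons cannot be assumed in larvae.
2. Before any silencing, poke unlit, retinal-fed driver-plus-Aion larvae alongside driver-only and effector-only controls. They should roll equally often.
3. If they do not, shield them from room and microscope light, close the channel at 595 nm, and repeat. Lower expression if the gap remains.
4. Measure rolling before opening, after roughly 5 seconds at 460 nm and 8 mW/cm², and after closing. Use Kir2.1 under the same driver as your benchmark.
5. Add UAS repeats only if inhibition stays weak with sufficient retinal and light. Keep the landing site fixed and repeat step 2.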